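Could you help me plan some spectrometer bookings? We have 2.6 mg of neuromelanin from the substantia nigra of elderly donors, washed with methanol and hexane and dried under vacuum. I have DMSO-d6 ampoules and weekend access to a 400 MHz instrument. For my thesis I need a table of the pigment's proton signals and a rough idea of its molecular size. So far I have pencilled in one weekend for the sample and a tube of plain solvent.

Book several sessions, because your table needs three or four successive extracts of one pellet and a diffusion measurement. Only about a twentieth of the pigment dissolves, so loosely held compounds can rival it in the first extract. They arrive with the solid, and plain solvent will never show them.

Put about 1 mg in 0.7 mL of DMSO-d6 and stir very slowly for 48 hours. Skip sonication, which is unneeded and untested on this material. Centrifuge, move the clear supernatant to the tube, and keep the solid. Collect around 8,000 scans with WATERGATE, adding more if 5.1 ppm is noisy, and process with 1.5 Hz line broadening.

Now comes the part that matters most. Give that same solid fresh solvent two or three more times, recording each extract with unchanged settings. Dolichol should keep appearing at 1.6, 2.0 and 5.1 ppm. Expect to lose the aromatic peak at 7.2 ppm, which must not enter your table as melanin, along with probable protein material at 3.7, 4.6 and 5.5 ppm.

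Next, acquire water-suppressed DOSY, initially with 32 gradient strengths, 2 ms gradients and 200 ms for diffusion. Flag whatever outruns the 5.1 ppm signal, checking 6.5, 8.2 and 8.5 ppm especially. COSY should link 5.1 to 2.0 ppm, and HSQC should link it to carbon near 125 ppm. List 0.85 and 1.2 ppm separately as saturated chains, since they lack dolichol correlations.

Each diffusion coefficient D gives a spherical radius r = kT/(6πηD) and a molar mass M = (4/3)πr³ρN. Use Boltzmann's constant k, Avogadro's number N, T = 298 K, η = 0.0022 Pa·s and an assumed ρ = 1,000 kg/m³. Masses should span roughly 1.4–52 kDa, although diffusion cannot separate the smallest from free dolichol at 1.3 kDa.

State that your table mainly describes lipids and establishes neither melanin content nor covalent attachment. Spare solid can go to high-resolution magic-angle spinning NMR, to check how well the extract represents it.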